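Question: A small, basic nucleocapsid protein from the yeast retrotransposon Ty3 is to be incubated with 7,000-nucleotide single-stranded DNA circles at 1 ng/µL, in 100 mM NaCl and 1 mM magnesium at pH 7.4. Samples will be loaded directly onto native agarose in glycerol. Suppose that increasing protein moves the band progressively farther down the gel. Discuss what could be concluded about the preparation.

Model answer: The measurement is the mobility of an extended, flexible molecule with any bound protein still attached. Mobility in that state reflects conformation as well as length. A binder that cross-connects a coil may condense it so far that it moves faster with nothing removed.

The circles could be condensed in this way by the Ty3 protein. Attributing the movement to nuclease, or declaring that nothing binds, might therefore condemn a clean and active preparation.

Acceleration is established for HIV-1 NCp7, which near saturation compacts dilute circles in magnesium into a band ahead of free DNA. Its smears come from separate fusion of those particles. For Ty3, compaction remains a hypothesis, with thresholds to be measured afresh. Taking the DNA as 3 µM nucleotides, titrate through and beyond 0.3–0.4 µM protein, scoring both sides of the free band. Treat a duplicate with SDS and proteinase K: compacted circles should return to the control position, whereas cut DNA should not. Dilute both partners in any reaction that smears, and look for single compact particles by atomic force microscopy.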